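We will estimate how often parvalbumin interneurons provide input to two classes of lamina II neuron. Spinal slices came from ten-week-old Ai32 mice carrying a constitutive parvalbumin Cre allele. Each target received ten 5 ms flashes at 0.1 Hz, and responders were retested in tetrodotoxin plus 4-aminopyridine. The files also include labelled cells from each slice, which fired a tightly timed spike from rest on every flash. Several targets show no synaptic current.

Score every target that passes recording quality checks, keeping nonresponders in the denominator. Classify an input as direct when its latency is short and consistent and it is supported by the tetrodotoxin plus 4-aminopyridine test. Report the connected fraction for each class with confidence intervals, accounting for cells sampled from the same mouse.

Blank traces would be suspect if Ai32 had recently been switched on with tamoxifen. Light responses can then remain below threshold at one week and take about three weeks to become useful. These adults carry a constitutive driver active since development, so no waiting period or adjustment for induction date applies.

Firing reliability still depends on the population and conditions, and some interneurons miss pulses even at 2 Hz. Here the labelled cells already show dependable firing under the mapping protocol, and the analysis makes no claim about faster rates.

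We will therefore proceed with the ordinary comparison and read a silent target as having no detectable input from these interneurons within the slice.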